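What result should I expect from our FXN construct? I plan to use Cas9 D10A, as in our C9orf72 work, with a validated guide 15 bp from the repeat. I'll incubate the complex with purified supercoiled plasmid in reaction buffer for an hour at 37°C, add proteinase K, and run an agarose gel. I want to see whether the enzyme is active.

Moving a treatment between repeat motifs can disappoint, because their responses to damage differ for unknown reasons. In mouse ES cells, nicking may fail to lengthen FXN, although an adjacent wild-type Cas9 break can expand a few percent of clones. Labs report mixed outcomes, so cell work needs its own check.

That difference, however, concerns what a cell does with the damaged DNA. Your tube has no repair machinery, and you're measuring the nick itself, which relaxes a supercoiled plasmid whichever repeat it carries.

Go ahead with D10A, running the usual untreated lane beside it. Active enzyme will convert the fast supercoiled band into the slower open-circular form.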